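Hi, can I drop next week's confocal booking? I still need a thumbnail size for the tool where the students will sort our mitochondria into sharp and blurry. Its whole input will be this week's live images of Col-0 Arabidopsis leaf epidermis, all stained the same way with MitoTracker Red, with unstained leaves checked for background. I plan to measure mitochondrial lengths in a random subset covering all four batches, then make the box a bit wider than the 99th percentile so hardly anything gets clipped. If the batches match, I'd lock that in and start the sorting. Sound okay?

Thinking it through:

The thumbnail only has to fit the objects in this week's images, so the issue is whether anything changes or gets left out between the leaf and the students' screen.

At the leaf, mounting stress, low oxygen under the coverslip or the dye itself can alter mitochondrial shape, and staining may favour well energised organelles. Those effects could matter for a claim about natural mitochondrial length. Here they are already fixed in the images, and the sizing sample comes from the very collection the tool will display. Another confocal session would add nothing to that estimate. Chloroplast autofluorescence could introduce large false objects, but the unstained leaves show what that background looks like.

The next step is choosing objects to measure. Defocus and cytoplasmic streaming can make a mitochondrion look wider or longer, so measuring only crisp outlines could give a box that preferentially clips the blurry class. A random subset avoids this provided the fuzzy objects stay in it and are measured at their full visible extent, in pixels. Sampling all four batches and comparing them should also expose any important difference in zoom or morphology.

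At cropping, a box somewhat wider than the 99th percentile should clip roughly one percent of centred objects or fewer. That percentile is a little uncertain in a modest sample, but the margin helps, and an occasional clipped end rarely prevents a judgement of sharpness. Even a poor choice could be corrected by cropping the saved images again.

The plan is very likely to work as described. If the batches match, lock in the size, start the sorting and drop next week's booking.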